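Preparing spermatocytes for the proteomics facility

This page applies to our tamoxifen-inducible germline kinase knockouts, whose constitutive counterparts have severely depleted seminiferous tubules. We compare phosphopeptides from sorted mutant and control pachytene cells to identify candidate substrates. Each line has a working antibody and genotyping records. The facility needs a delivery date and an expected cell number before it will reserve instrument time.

1. Before booking, section testes at two-day intervals from the last injection to day 8, because nondividing spermatocytes can lose a kinase within days.
2. Record pachytene cells per tubule and their kinase-negative fraction. The product measures usable material.
3. Book the earliest day with mostly negative cells and numbers close to tamoxifen-treated controls. Later, deficient cells may die unreplaced, leaving escapers whose normal phosphorylation hides substrates.
4. Stain tissue from every donor, because deletion efficiency varies between mice.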